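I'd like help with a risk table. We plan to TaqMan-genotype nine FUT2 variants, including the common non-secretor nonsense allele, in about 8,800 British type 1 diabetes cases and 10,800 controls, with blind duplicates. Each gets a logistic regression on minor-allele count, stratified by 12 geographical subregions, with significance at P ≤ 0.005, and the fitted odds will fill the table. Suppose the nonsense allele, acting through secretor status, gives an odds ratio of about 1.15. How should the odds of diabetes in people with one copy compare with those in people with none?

Regression on allele count forces each copy to multiply the odds equally, giving 1, 1.15 and 1.32. However, one working FUT2 copy is enough to make someone a secretor, so an effect acting through secretor status is recessive. With the nonsense allele near 50% frequency in Britain, a homozygote odds ratio of roughly 1.3 and no heterozygote effect would produce your fitted 1.15. Your sample should readily detect the association, but the table would assign carriers an excess they do not have. Refit with separate genotype terms, keeping the stratification, and tabulate those estimates.

People with one copy should have essentially the same odds as people with none, an odds ratio of about 1.0.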